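An immunologist would naturally assume that, because B cells express CD81, a CD81 blot will reveal the vesicles they shed. But vesicles from mouse B cells given only interleukin-4 do not reliably show it, although they show another marker, CD9. Nobody knows why, and good preparations can be rejected.

Likewise, an antiserum against a peptide near one end of a protein can overlook molecules bearing the fatty acid myristate, possibly because it covers the binding site. An antibody against a distant site finds the apparently missing protein.

The mechanisms need not be alike. In both cases, a test that works on one version of a target is trusted for all versions.

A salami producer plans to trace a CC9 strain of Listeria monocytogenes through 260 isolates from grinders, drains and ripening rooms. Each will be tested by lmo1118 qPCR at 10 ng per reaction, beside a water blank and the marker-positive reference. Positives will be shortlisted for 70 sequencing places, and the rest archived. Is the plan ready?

Here the reference is the one version known to be detectable, and lmo1118 corresponds to the antibody's binding site. The gene can be absent from near-identical members of the same clone, probably through deletion by flanking insertion sequences. True matches could therefore be archived, and a contaminated grinder cleared. Since the site is gone altogether, a more sensitive reaction would not help.

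The plan needs a different exclusion rule: remove only isolates positively assigned to another clonal complex. Calibrate cycle threshold cutoffs on known isolates at 10 ng, placing each just above the early cluster of true positives. Test CC9 negatives for the factory's other complexes, commonest first, leaving intermediate signals unassigned. Confirm the species of the unassigned isolates and reserve sequencing places for them. Spread the other places among positives, and decide matches by genome-wide distance, whatever the marker result.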